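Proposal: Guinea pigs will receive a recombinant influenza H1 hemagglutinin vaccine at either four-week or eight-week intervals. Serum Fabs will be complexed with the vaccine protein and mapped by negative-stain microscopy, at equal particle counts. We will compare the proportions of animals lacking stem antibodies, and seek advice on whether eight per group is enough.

Review: The sample size depends on negatives obtained by offering mixed antibodies a single antigen. Weaker responses can escape that kind of survey, probably because dominant ones obscure them, and replication won't remove a bias that every animal shares.

Here, strain-specific head antibodies might dominate and make stem responders look negative. A difference in dominance would then be reported as failure of one schedule. With HIV-1 Env, a related trimer can expose conserved-site antibodies missed on the immunogen. For hemagglutinin, this is only a suspicion.

Test it before fixing the numbers. Split pilot Fabs between the vaccine protein and a stable, serum-reactive H1 trimer with a conserved stem and a divergent head. Repeat the matched complex to gauge sampling variation. Stem Fabs seen only on the second protein would indicate undercounting. Budget for both probes in every animal, and base the power calculation on the proportion negative on both.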